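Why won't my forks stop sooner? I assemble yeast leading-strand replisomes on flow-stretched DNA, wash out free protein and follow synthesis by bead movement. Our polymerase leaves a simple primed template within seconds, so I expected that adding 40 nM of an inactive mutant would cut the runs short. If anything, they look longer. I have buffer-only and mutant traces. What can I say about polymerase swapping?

Best answer: The usual test reads swapping from shortened runs, which assumes the mutant only competes. It may also bind and stabilize the helicase, lengthening runs while the resident polymerase stays put. Helicase contacts can also hold that resident far longer than a simple template does.

Add a third condition with 40 nM active polymerase. Shorter uninterrupted runs with mutant than with active enzyme suggest displacement, while equal lengthening suggests stabilization. Replacement after spontaneous departure cannot shorten washed runs, so test it separately: with saturating mutant, bulk products should stop near the unchallenged total length.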